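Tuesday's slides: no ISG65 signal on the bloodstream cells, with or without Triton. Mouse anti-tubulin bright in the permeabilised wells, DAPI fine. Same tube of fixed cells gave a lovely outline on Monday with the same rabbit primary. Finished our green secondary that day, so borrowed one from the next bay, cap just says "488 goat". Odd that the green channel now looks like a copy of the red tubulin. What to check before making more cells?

The borrowed secondary is almost certainly goat anti-mouse. "Goat" only tells you the host, and an anti-mouse 488 would ignore your rabbit primary and bind the tubulin antibody, explaining both the missing outline and the green copy of the red. Ask the owner or find the original vial, then get an anti-rabbit 488, preferably highly cross-adsorbed. You shouldn't need more cells.

The less likely possibility is that the secondary is dead or against some other species, and you are seeing red bleed-through at a long exposure. A slide with only the red tubulin stain will settle that: if it shows nothing in green at Tuesday's settings, the borrowed antibody really is labelling the tubulin.

Using the same tube of fixed cells, set up these wells:

- Stain with rabbit anti-ISG65 and a confirmed anti-rabbit, which should restore the outline. Any colour will do for this test.
- Stain permeabilised cells with mouse anti-tubulin and only the borrowed secondary. Green microtubules confirm that it recognises mouse.
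- Repeat the full double stain with the correct secondaries, with and without Triton, so you get your result the same day.

Keep Monday's primary dilution and exposure, and use the secondary at about 1:500 to 1:1,000 for 45 to 60 minutes. If the outline is still missing, try a fresh dilution of primary, and only then fix a new batch.

You may also be able to rescue Tuesday's slides, since the rabbit primary should still be bound. If the mountant is non-setting, remove any sealant, float the coverslips off in PBS, wash three times for five minutes, reblock and add a far-red anti-rabbit. The green tubulin will stay, so anti-rabbit 488 is only useful for unpermeabilised wells that are currently dark.

Write the target species on that tube before you return it.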